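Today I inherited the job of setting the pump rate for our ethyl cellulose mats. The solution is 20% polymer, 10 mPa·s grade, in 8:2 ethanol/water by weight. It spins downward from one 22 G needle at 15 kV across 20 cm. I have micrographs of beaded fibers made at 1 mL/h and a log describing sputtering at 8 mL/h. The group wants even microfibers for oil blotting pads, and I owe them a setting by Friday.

A quick answer of 1 mL/h would miss the better window, because spinning worsens and then recovers as flow rises. In the hood, with the collector grounded, I will push on through 30 and 60 to 100–150 mL/h. There I expect the cone to withdraw into the needle and a steady jet to give porous, bead-free, more uniform microfibers. Fast flow probably outruns tip drying, while ethanol loss may solidify the polymer before landing. The evidence covers one setup, so I will repeat the runs and image the fibers.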